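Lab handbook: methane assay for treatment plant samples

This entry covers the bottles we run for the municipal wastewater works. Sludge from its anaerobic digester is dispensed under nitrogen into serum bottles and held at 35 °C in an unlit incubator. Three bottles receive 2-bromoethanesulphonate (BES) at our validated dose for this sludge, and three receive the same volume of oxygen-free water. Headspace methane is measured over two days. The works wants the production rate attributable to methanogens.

1. Confirm the incubation conditions from the run sheet. In oxygenated water under light, BES can stimulate methane production, possibly through photosynthetic bacteria, and mask its own inhibition. Those samples need independent evidence such as mcrA transcripts. These bottles contain anoxic sludge kept in the dark, so use the standard comparison.

2. Convert each reading to total methane per bottle. Include headspace pressure, dissolved gas and gas removed in sampling, because concentration alone does not give the amount produced.

3. Fit a slope for each bottle over the same linear interval. Leave out the initial equilibration period, since methane carried in with the sludge escapes into the headspace and resembles new production.

4. Calculate methanogenic rate = mean control slope − mean BES slope. Take the uncertainty from the replicate bottles, because they are the independent units.

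5. Check that the BES slopes are nearly flat, since incomplete inhibition would make the difference too small. If they are, report the result as methanogenesis per gram of volatile solids. No extra light treatments or transcript assays are needed.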